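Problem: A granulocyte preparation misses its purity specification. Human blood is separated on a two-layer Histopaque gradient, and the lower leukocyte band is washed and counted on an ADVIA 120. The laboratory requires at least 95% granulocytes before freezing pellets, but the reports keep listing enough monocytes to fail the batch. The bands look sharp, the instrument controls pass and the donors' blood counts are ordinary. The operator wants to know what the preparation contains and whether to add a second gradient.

Likely cause: The extra monocytes may be neutrophils. Separation causes neutrophils to discharge myeloperoxidase, which weakens the stain this analyser uses to identify them and carries some into the monocyte gate. Very pure granulocytes can therefore appear contaminated, and further spins may worsen the reading.

Action: Judge purity on a stained cytospin, or by flow cytometry with lineage markers if the result is close to the limit. Repurify only if that measurement shows contamination. Continue to use the baso channel for the total, because its nuclear measurement is unaffected. Divide the cells wanted by that concentration to get the aliquot volume, and multiply the cells per pellet by the cytospin or flow fractions. Record the method used. Whole-blood percentages cannot stand in for a gradient band.

Confirmation: This effect is documented by only one laboratory, so compare the preparation's plots with those of the starting blood. Degranulation moves the neutrophil cloud left on the peroxidase plot without shifting the baso clusters. The baso polymorphonuclear fraction should be close to the independently counted neutrophils plus eosinophils.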